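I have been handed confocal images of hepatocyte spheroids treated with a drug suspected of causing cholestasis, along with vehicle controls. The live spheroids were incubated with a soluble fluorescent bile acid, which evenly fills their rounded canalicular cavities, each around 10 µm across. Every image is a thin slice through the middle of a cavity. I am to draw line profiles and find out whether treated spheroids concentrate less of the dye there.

Can I trust the center? If this were a membrane transporter stain in narrow canaliculi, I would hesitate, since a thin slice might catch either microvilli or unstained lumen. I would then skip the center and compare signal at the tight junctions with adjacent cytoplasm. But my dye is dissolved in the fluid of a wide cavity, so open lumen is exactly what I want to sample. I will subtract background, divide mean central intensity by mean cytoplasmic intensity, and read a lower ratio as weaker accumulation in the cavity.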